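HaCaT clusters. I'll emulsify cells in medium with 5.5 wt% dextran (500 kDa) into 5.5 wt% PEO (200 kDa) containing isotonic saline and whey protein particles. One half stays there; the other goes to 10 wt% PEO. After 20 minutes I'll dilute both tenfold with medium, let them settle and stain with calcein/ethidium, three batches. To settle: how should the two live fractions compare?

Dextran and PEO separate into two watery phases, with the cells held in the dextran droplets and the protein particles stabilising the interface. Raising the PEO concentration draws water from the droplets, concentrating the dextran and pushing the cells together. Salts and other small solutes cross the interface freely, so they do not become concentrated as a droplet shrinks.

Could the same pull on water dehydrate the cells enough to kill them? At 200 kDa, 10 wt% PEO is only about 0.5 mM. Its osmotic pressure is well above the ideal value for that concentration, but the step from 5.5 to 10 wt% still adds only a few tens of milliosmoles per kilogram, as a rough estimate, to a background of about 300. With the saline kept isotonic, that means cell shrinkage of roughly a tenth or less. The droplets shrink far more because only their polymer resists the loss of water, whereas cells retain their own salts and metabolites. Keratinocytes readily tolerate such a small change for 20 minutes, and the tenfold dilution then removes nearly all of it.

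The two live fractions should therefore be high and about the same, with any difference likely to fall within the scatter of the three batches. The 10 wt% sample should give more tightly packed clusters, but both should be mostly calcein green, with similarly few ethidium-positive nuclei.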